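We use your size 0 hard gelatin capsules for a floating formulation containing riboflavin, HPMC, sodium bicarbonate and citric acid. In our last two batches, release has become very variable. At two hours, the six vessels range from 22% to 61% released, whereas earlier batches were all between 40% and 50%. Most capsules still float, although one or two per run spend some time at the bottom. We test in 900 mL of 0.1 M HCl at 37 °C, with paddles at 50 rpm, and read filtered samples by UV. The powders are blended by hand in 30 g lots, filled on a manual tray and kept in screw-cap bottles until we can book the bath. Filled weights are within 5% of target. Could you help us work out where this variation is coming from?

The likeliest cause is uneven blending or segregation, which would vary both gelling and buoyancy despite consistent weights. I'd check in this order:

1. Assay ten capsules individually, or homogenise and fully dissolve each vessel's contents after a run. Scattered totals indicate poor mixing, though uniform riboflavin doesn't guarantee uniform excipients. Sieve, dilute geometrically and tumble for ten minutes.

2. Compare fresh and stored capsules, since moisture consumes the effervescent pair. If only stored ones sink, use anhydrous acid and keep storage short and dry.

3. Note whether outliers stick or hit the paddle. If loose wire sinkers tighten the spread in a diagnostic run, position is contributing.

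If variation persists, check for changed HPMC or shell lots and send us the capsule lot numbers. Protect riboflavin samples from light throughout.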